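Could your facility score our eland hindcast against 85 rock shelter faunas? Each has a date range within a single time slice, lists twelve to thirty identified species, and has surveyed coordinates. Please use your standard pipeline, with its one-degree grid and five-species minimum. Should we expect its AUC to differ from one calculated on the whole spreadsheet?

Dating uncertainty would ordinarily be my first concern, but none of your ranges crosses a slice boundary.

The minimum catches the eye because a cleanup can remove one class of material preferentially. A urine extraction cartridge can lose certain phenolic compounds while recovering most others, possibly by gripping them too tightly. With fossils, excluding species-poor sites can leave mostly predicted-suitable places, depressing specificity, the true skill statistic and AUC while lifting sensitivity and precision.

For that to happen, though, some sites must be excluded. Your poorest has twelve species, so all 85 pass. Expect exactly the same AUC either way. We'll run the standard pipeline as it stands and send you one set of scores for the full collection.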